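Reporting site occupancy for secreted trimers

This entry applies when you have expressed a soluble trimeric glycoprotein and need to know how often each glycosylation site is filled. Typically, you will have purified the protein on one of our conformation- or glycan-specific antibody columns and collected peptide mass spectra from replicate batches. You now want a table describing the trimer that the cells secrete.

1. Decide what the table represents. Antibody-purified values suit the antibody-purified product. For all secreted trimer they can be 20 percentage points or more too high, even far from the epitope, because the antibody selects a subpopulation.
2. Grow at least two independent batches of a tagged construct, so that you can estimate production variation.
3. Divide each harvest between antibody and tag capture. This is the essential step, since antibody replicates all carry the same bias.
4. Run the tag eluate through size exclusion and check the trimer peak on a native gel, because tags also collect monomers and dimers. This establishes size only.
5. Process both samples alike, so that only purification differs. Occupancy is glycosylated signal over the sum of glycosylated and unglycosylated signals.
6. Weigh each site's route difference against batch variation, because unaffected sites dominate an average.
7. Enter the tag-purified values as the secreted trimer estimate and name the route. If you have antibody data alone, say that overall vacancy may be much higher. The evidence is too sparse to justify a correction factor.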